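**Handout: Assigning signals**

When two substances appear at one position, the better-known one usually gets the credit. In magnetic resonance spectra of brain, a certain peak is assigned to myo-inositol. In mouse lumbar spinal cord, that peak probably comes mostly from glycine, which resonates almost identically. Carrying the customary label over can exaggerate myo-inositol, so its other resonances must be checked.

**Exercise**

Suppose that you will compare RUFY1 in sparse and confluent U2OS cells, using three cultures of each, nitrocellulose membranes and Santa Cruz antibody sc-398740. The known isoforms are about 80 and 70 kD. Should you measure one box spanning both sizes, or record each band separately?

**Solution**

The wide box treats molecular weight as a name tag, much as the spectroscopist treats peak position. An unrelated protein inside it would be your glycine, raising the apparent amount and, if constant, disguising any effect of cell density.

Record the bands separately. In HeLa lysates, this antibody's 70 kD band withstands RUFY1 knockdown and is non-specific, so only the 80 kD band is usable. For U2OS this is a suspicion, which you can settle by running control lysate beside an efficient knockdown of all isoforms. Genuine bands should fall sharply, and if both disappear you may sum them. If only the upper one responds, exclude the lower from measurement and background, normalise the 80 kD signal to a loading control, and report it as the long isoform alone.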